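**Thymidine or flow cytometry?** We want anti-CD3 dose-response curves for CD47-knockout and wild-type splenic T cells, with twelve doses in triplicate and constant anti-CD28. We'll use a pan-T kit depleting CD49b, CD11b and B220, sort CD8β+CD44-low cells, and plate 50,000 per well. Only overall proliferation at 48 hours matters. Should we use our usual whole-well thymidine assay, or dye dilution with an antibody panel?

**Best answer:** A whole-well signal after depletion makes me ask what else is in the well. Unwanted cells that lack the targeted markers stay behind, and their activity gets attributed to the cells you wanted.

With this kit, those would be immature NK cells. They lack all three markers, are commoner in CD47-deficient spleens, and divide alongside stimulated T cells, more so in knockouts. They could both displace T cells at plating and incorporate thymidine themselves.

To do either, however, they have to reach the plate. Your sort collects cells for having CD8β, which NK cells don't express, so the kit merely shortens the sorting. Equal counts will mean equal numbers of T cells in both genotypes. Use thymidine, which handles that many wells easily, and plate your 50,000 sorted cells as planned.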